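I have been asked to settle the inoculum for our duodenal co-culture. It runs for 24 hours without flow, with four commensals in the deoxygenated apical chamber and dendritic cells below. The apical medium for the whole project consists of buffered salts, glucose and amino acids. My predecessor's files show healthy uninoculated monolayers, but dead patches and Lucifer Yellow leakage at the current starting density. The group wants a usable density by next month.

My instinct is to lower the inoculum. Is there any reason to distrust the damaged wells? There would be if the final experiment contained bile. Under apical hypoxia, bile and commensals can each ruin a monolayer that tolerates them together, so a bacteria-only failure could make me discard a good condition. But our medium has no bile at any stage. These wells already represent the finished model, and their damage counts.

I will do an ordinary titration, using the current density, three successive tenfold dilutions and uninoculated controls. All will have dendritic cells and the usual oxygen arrangement. At 24 hours I will measure dye permeability and stain for live and dead cells, since a dead sheet can still look continuous. I will also measure basal cytokines and use viability qPCR to check that the strains we need persist.

I will keep the highest inoculum whose viability and permeability stay within the replicate variation of the controls. If none qualifies, I will ask about shortening the exposure.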